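An immunologist would naturally assume that healthy cells scraped from a low-attachment flask represent the culture. Yet after overnight labelling with a perfluorocarbon emulsion, the apparent share of monocytes can fall sharply while viability stays normal. Possibly they stay on the plastic, or possibly they withdraw the marker used to count them.

The general point is that the good condition of recovered material says little about whether every population was recovered.

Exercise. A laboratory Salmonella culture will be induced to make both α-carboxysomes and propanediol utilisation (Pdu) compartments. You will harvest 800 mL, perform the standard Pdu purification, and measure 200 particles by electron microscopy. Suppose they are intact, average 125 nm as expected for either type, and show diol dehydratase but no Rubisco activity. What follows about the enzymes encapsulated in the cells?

Solution. A single recovery method separates the culture from the measurement, and anything it recovers poorly will look rare. The final suspension matches the scraped cells, intact shells match the reassuring viability, and Rubisco-containing particles match the missing monocytes. This is a shared problem of inference, with no common mechanism established. You may conclude that dehydratase is packaged, but calling it the only packaged enzyme could overlook an entire population.

For unknown reasons, each compartment's standard purification from this host yields its own activity and none detectable from the other, despite similar sizes and shared shell proteins. A full answer therefore splits the culture before lysis. Process 400 mL by the Pdu method and 400 mL by the carboxysome method, including its 10–50% sucrose gradient at 105,000 × g for 30 minutes. Alter neither recipe. Assay both enzymes in both preparations, expecting Rubisco in the carboxysome preparation if it is encapsulated.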